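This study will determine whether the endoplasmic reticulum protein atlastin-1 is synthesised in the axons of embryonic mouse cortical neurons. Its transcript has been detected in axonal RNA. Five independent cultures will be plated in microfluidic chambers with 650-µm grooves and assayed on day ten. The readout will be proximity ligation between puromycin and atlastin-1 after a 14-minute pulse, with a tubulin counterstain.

**Rationale.** Origin will be established by where puromycin is applied. Groove length and pulse duration are insufficient, because somatic products could cross at about 0.8 µm/s, a fast-transport speed. Puromycin itself might also spread. Chamber-wide translation inhibition cannot distinguish these sources.

**Conditions.** Every culture will supply sister chambers for four treatments.

- Condition A, the primary measurement, will receive puromycin on the axonal side only.
- Condition S will receive puromycin on the somatic side only.
- Condition B will receive axonal anisomycin, followed by axonal puromycin.
- The specificity condition will receive axonal atlastin-1 siRNA or control siRNA for 24 hours, followed by axonal puromycin.

The treated compartment will hold the smaller volume. All pulses will last 14 minutes and end in immediate fixation.

**Quality checks.** Both compartments will be imaged. Cell bodies in A must show virtually no signal, or the chamber will be excluded as an isolation failure. Cell bodies in S must be clearly labelled. Axonal puncta in S will be retained as the measure of crossover.

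**Quantification.** Puncta will be divided by tubulin-positive axonal area at matched distances from the groove exits. Each culture will contribute one mean per condition, and comparisons will be paired by culture.

**Decision rules.** Local synthesis will be considered supported if A exceeds B with unlabelled cell bodies, and more strongly supported if A also exceeds S. Targeted siRNA should lower the density.

Provided A is clearly above B, we will report (S − B)/(A − B) as a rough crossover index. A large value will prompt a repeat with a shorter pulse. S will not be subtracted from A, where cell bodies carry no label.

**Limits.** Existing evidence for crossover is narrow and its mechanism is unknown, so no outside correction factor will be used. Puncta will not be interpreted as exact translation sites, because labelled chains leave ribosomes.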